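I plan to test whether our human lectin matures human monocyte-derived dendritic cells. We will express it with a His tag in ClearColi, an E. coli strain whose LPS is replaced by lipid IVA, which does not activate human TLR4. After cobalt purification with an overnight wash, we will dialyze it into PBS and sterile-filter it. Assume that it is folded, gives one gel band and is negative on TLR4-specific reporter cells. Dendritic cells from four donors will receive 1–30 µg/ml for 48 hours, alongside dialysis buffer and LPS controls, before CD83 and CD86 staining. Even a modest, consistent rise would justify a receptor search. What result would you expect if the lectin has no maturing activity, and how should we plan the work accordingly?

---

An inactive lectin should match the buffer control only if nothing else in the preparation stimulates dendritic cells. Conventional endotoxin is the usual suspect, but the strain and the negative reporter result make it unlikely. Leached cobalt can stimulate human TLR4, yet dialysis and the same reporter result argue against it. Aggregation is possible, though a folded, filtered protein gives no particular reason to suspect it.

ClearColi, however, changes only the LPS. It still makes bacterial lipoproteins, and it is established immunology that monocyte-derived dendritic cells detect these through TLR2 and raise CD83 and CD86. A TLR4-specific reporter cannot see them. At 30 µg/ml of lectin, contamination of one part in a thousand supplies 30 ng/ml, which could be active while remaining invisible on a gel. An overnight wash should reduce the burden, but hydrophobic material associated with the protein can survive both washing and dialysis.

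The planned controls would not expose this. Dialysis buffer lacks anything that travels with the protein, and LPS shows only that the cells can respond. A contaminant would rise with dose and act across all four donors, giving exactly the modest, consistent effect chosen to trigger a receptor search.

A mock purification from empty-vector bacteria could miss material carried by the lectin itself. Loss of activity on heating would also be ambiguous, since precipitating protein can take contaminants with it. Even TLR2 blockade would leave open whether the lectin or a passenger was the ligand, and would overlook other bacterial products. Changing the source of the protein addresses these possibilities most directly.

A modest, dose-dependent rise is therefore quite plausible with a wholly inactive lectin, although its likelihood depends on carryover that has not been measured. The four-donor experiment should go ahead as a screen, with any positive result repeated using folded, carbohydrate-binding lectin made in mammalian cells, at matched doses on the same donors' cells. The receptor search should begin only if that preparation also matures them.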